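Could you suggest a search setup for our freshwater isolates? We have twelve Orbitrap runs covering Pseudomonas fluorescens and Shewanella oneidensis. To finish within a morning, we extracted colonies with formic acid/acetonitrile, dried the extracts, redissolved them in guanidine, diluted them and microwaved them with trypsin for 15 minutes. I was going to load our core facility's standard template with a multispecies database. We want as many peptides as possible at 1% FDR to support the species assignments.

Change the template's missed-cleavage limit to five. Your quick digest may consist mainly of peptides with several uncut sites, and a template allowing two never scores those sequences. Expect around two to three times as many peptides. Settling for three could still cost you about a third of what five finds.

1. Export all precursors selected for MS/MS, including unmatched ones, and histogram their neutral masses, M = z × (m/z − 1.0073). A thorough digest falls overwhelmingly below 3,000 Da, so a large heavier population suggests incomplete cutting.
2. Raise the peptide mass ceiling to about 6,000 Da, and extend the length and charge ranges to cover your precursors.
3. Search one run per species at two, three, four and five missed cleavages, keeping 1% FDR and everything else fixed. Go higher if the count is still growing.
4. Confirm that the new matches contain the extra uncut sites and score well clear of decoys.
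5. Process all twelve runs with the lowest limit near the plateau.

The expected gain comes from a narrow range of samples, so let your own sweep decide.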